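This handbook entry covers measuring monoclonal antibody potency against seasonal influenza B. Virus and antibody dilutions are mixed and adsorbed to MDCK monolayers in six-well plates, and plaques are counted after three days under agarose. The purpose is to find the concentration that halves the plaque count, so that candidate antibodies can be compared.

Plaques require spread, so antibody can affect counts after adsorption. Washout makes one stalk antibody look severalfold weaker in certain influenza A focus assays, which justifies checking influenza B.

1. Preincubate virus with antibody, so that the inoculum is exposed.
2. Add matching antibody concentrations to the cooled overlay, so that exposure continues during spread.
3. Initially, run a parallel series with plain overlay to reveal any washout penalty. Give both series untreated controls.
4. Compare candidates by continuous-exposure EC50, and report it as plaque inhibition, because it combines entry and spread.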